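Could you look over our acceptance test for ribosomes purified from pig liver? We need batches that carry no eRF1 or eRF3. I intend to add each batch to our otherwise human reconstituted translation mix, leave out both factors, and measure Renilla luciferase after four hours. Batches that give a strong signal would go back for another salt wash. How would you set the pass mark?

Rejecting bright batches is the customary test, but brightness doesn't prove carryover. All-human purified reactions keep most of their activity over hours without release factors, while some product becomes slower-migrating and RNase-resistant.

Reports from different labs disagree, so try one batch with and without the factors, reading light and blotting N-terminally tagged luciferase. If light plummets, keep your test. If it stays high and bands shift, score that shift as impaired termination. If nothing changes, assay peptide release directly. Before rewashing any bright batch, blot it for both factors, and rewash if you detect them.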